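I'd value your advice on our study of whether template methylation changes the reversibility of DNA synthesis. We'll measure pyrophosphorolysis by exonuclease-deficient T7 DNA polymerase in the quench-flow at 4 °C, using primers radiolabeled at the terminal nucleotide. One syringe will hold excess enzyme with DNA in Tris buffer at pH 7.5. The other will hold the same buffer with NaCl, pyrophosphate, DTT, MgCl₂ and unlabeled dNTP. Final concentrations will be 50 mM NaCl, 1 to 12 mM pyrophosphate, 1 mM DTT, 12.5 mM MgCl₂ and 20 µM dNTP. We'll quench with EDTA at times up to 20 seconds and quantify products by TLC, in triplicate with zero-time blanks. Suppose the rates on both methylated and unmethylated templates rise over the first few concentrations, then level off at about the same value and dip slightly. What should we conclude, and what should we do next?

You could not yet conclude that methylation leaves reversibility unchanged. A shared plateau might mean that both complexes saturate with pyrophosphate and react at the same maximal rate, but it would also appear if the solution stopped delivering more usable substrate. The dip makes me suspect the latter, since simple saturation does not produce one.

With equal-volume mixing, your second syringe holds 25 mM MgCl₂ and up to 24 mM pyrophosphate. Magnesium pyrophosphate is poorly soluble, and that mixture has ample time to precipitate before a shot. Dissolved substrate could then level off at the same value for both templates. Meanwhile, 12 mM pyrophosphate would bind most of your 12.5 mM magnesium, leaving little for the catalytic metal site and plausibly causing the dip. I think these are serious risks, although the curves alone cannot prove either, and triplicates would reproduce both.

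Other explanations fit less well. Residual exonuclease activity would release a monophosphate, which TLC separates from the triphosphate product. Excess enzyme largely removes DNA turnover as a limit, and the unlabeled dNTP suppresses reincorporation of label. A slow translocation or conformational step could give a real plateau, but would not by itself explain the decline.

I would treat the plateau as uninterpreted and repeat the series with magnesium moved to the enzyme and DNA syringe, adjusted at each point to keep calculated free magnesium constant at a few millimolar after mixing. Load it shortly before use, so your zero-time blanks can reveal any primer loss. Also mix each final composition on the bench at 4 °C and follow light scattering for 20 seconds, fitting only concentrations that stay clear. If the plateau moves or vanishes, the original was probably set by the solution. If it persists in clear mixtures, you can compare maximal rates and apparent affinities between templates with reasonable confidence.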